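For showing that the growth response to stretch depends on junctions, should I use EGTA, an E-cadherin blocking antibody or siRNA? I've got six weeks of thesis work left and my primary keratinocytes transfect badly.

Use the E-cadherin blocking antibody. It needs no transfection, is far more specific than EGTA, and fits into six weeks. EGTA also disturbs integrins and calcium-dependent differentiation, so a lost growth response would be hard to interpret, and optimising siRNA could use up your remaining time.

1. Order the antibody now. SHE78-7 and DECMA-1 are established blocking clones, and I'd choose SHE78-7 for human cells. Get it azide-free, with a matched isotype control.
2. Spend the first two weeks on delivery and a pilot. Grow cells to confluence in low calcium medium, add antibody an hour before raising calcium to 1.2 to 1.8 mM, and keep it present throughout, because preventing junctions is easier than breaking mature ones. Try roughly 2 to 10 µg/ml for SHE78-7 or 10 to 50 µg/ml for DECMA-1.
3. Confirm that the block lasts for your whole experiment and the cells stay attached under stretch. Look for loss of junctional beta-catenin using a rabbit primary, so your secondary doesn't detect the blocking antibody.
4. Use weeks three to five for three independent experiments, ideally with different donors. Compare stretched and unstretched cells, each with blocker or isotype, at your established strain and timing. Finish with a two hour pulse of 10 µM EdU.
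5. Keep week six for analysis. Test whether the antibody shrinks the stretch effect, using the interaction term in a two-way ANOVA, since blocking may itself change baseline proliferation.

The main risk is P-cadherin, which keratinocytes also express and which can maintain junctions without E-cadherin. Order a P-cadherin blocker at the same time if you can, and combine them if junctions persist.

If the pilot's stretch response is weak, growth-promoting focal adhesion kinase (FAK) may be masking inhibition from junctions, leaving little for the antibody to abolish. This may not hold in primary keratinocytes, so check whether stretch raises phospho-FAK (Tyr925). If so, run all four groups with the FAK inhibitor PF-573228 (start at 10 µM), added two hours before stretch and kept throughout.

If blocking hasn't worked by the end of week two, compare cells kept in low calcium (about 0.06 mM) with calcium-switched cells. That is gentler than EGTA, though it also changes differentiation, so describe the result as consistent with junction dependence. I'd reserve EGTA for readouts within an hour.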